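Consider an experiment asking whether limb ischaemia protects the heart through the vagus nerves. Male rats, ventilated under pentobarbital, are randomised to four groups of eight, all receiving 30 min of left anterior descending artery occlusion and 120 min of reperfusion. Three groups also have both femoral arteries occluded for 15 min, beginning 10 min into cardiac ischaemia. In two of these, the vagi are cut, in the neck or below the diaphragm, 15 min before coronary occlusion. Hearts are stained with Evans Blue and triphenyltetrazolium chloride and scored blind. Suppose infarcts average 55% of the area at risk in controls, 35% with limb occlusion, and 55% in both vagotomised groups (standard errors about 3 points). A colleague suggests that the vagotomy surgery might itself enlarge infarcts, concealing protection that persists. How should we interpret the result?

Your colleague's explanation is possible in principle, since there is no vagotomy-only group, so consider how large the harm would have to be. Limb occlusion saves 20 points, and the standard error of a difference is about 4. To conceal intact protection, vagotomy would have to add roughly 20 points, equivalent to taking an unconditioned infarct from 55% to 75%. Both operations would also have to cancel the benefit almost exactly. A ceiling is unlikely to explain that match, because rat infarcts can exceed 55% of the area at risk.

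Cervical vagotomy can raise heart rate and oxygen demand, but pentobarbital already suppresses cardiac vagal tone, and ventilation prevents altered breathing from causing hypoxia. A rate rise of roughly 10% is a poor explanation for an infarct growing by more than half, from 35% to 55%. Cutting below the diaphragm spares the cardiac branches altogether, so it would need a separate injury of the same size. Severe bleeding or hypotension might contribute, but these would be evident during the experiment, and an uncomplicated laparotomy is unlikely to do that much harm.

I would read the result as showing that protection requires intact vagal pathways, including fibres running below the diaphragm, and that cardiac vagal innervation alone is insufficient. Vagotomy-only groups would test your colleague's idea directly, and I would expect them to be near 55%. The data leave room for a small residual benefit, and do not identify the abdominal organ involved or distinguish sensory from motor fibres.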